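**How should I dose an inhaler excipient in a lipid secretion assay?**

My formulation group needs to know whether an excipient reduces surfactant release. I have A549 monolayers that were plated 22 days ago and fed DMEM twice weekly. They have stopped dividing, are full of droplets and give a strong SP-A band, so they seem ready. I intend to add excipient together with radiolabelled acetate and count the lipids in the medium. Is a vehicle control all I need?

**Best answer:** Those 22 days without a split are what stand out. By then, A549 cells in DMEM generally secrete poorly and make little phosphatidylglycerol, and around a third may be dead or dying. Arrest, droplets and strong SP-A can all accompany that decline. Your excipient could look harmless simply because little secretion remains to inhibit, and a vehicle control cannot fix that.

Start again from healthy stock at roughly 3,000 cells/cm² in low-glucose DMEM plus 10% serum, feeding as before. Five days later, add excipient or vehicle in serum-free medium containing 0.5 µCi/mL carbon-14 acetate. Collect cells and medium on day 7, when secretion should be near its best. Extract the medium lipids and compare (counts/mL × total mL)/cell protein between groups.

Run unlabelled wells at every dose for annexin V and propidium iodide, as lipid shed during death can pass for secretion.

Evidence for the precise best day is limited. If you plate more densely or use another medium, try days 4, 7 and 10 with vehicle first.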